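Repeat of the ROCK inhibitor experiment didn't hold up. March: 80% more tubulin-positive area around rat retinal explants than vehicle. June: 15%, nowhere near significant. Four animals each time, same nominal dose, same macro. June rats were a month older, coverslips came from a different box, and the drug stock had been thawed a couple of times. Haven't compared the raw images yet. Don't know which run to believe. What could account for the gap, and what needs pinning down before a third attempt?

I wouldn't trust either number yet. My best guess is a modest real effect that March overestimated, since four animals in a noisy assay can easily give both results. Plot each animal's treated to vehicle ratio with confidence intervals, and test whether the effect actually differs between runs.

Then compare the raw images, blinded, along with the absolute vehicle values. The same macro can behave differently if staining or exposure changed, so hand count axon crossings in a subset. If the counts agree between runs but the areas don't, fix the analysis. Check that the March signal was really fibers, too, because ROCK inhibitors also change glial spreading.

If both June groups grew poorly, suspect the coverslips and coating, especially if attachment was bad, or else age. A month matters greatly in young pups and much less in adults. If June vehicle growth was unusually high, there may have been little room for improvement. If vehicle was unchanged and only the treated group fell, the stock becomes more suspect, although a couple of thaws is unlikely to kill Y-27632 or fasudil. Check the dilution records, then compare old and fresh drug on fibroblasts, where 10 µM Y-27632 should largely dissolve stress fibers within an hour.

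For the third attempt, use fresh single-use aliquots, the March age, and one lot each of coverslips, laminin and supplement, tested beforehand on spare explants. Split each retina between treatments, with at least three or four explants per condition matched for size and eccentricity. Fix the imaging settings, exclusion rules and primary readout in advance, ideally axon crossings at a set distance, and treat the animal as your n.

Use the variance from both runs to power for a 30 to 40% effect, which may well take eight to twelve animals. Include a positive control such as BDNF plus CNTF. If that works and verified inhibitor doesn't, run a dose response before writing March off, and report all the runs either way.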